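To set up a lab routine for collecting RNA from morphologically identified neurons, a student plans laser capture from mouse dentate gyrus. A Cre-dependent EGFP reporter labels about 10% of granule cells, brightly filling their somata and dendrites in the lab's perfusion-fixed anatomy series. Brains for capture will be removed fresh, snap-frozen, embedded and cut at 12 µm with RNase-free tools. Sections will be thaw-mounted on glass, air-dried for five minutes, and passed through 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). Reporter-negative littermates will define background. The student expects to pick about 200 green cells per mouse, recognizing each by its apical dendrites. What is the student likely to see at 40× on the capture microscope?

Picking these cells requires that the reporter is expressed, that the sections contain recognizable neurons, and that EGFP remains both inside those neurons and fluorescent until capture.

The anatomy series establishes expression, and labeling 10% of granule cells provides far more than 200 per mouse. Section thickness is a modest limitation. A granule cell soma is about 10 µm across, so a 12 µm section truncates most of the dendritic tree, but suitably oriented cells would retain a proximal apical dendrite.

Retention of the label is less secure, because the bright cells were seen after perfusion fixation. A reporter that fills somata and dendrites is behaving as a soluble cytoplasmic protein, and in that series it was cross-linked in place before cutting. Nothing anchors it in the capture tissue. Freezing damages membranes, and sectioning opens most somata. As soon as the section thaws onto glass, EGFP can diffuse away. Even at a hindered diffusion coefficient of 10 µm² per second, it would spread about 20 µm in ten wet seconds, enough to erase a thin dendrite and blur a soma among its unlabeled neighbors.

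The later steps cannot reverse this. The 75% ethanol arrives after the spreading and may wash out more protein before precipitating the rest. Absolute ethanol and xylene then tend to quench what remains, since EGFP fluorescence depends on a properly folded, hydrated protein. Shortening these baths would therefore leave the initial problem intact. Reporter-negative littermates will show the background, but cannot restore contrast.

At 40×, the student is thus likely to see a recognizable granule cell layer with dim autofluorescence or a diffuse green haze, looking much like the negative control. An occasional faint soma is possible, but 200 distinct green cells with identifiable apical dendrites are not to be expected.

The routine should instead immobilize EGFP before freezing, using light paraformaldehyde perfusion and cryoprotection, followed by minimal dehydration and RNA extraction suited to cross-linked tissue. One pilot brain should confirm both that dendrites remain visible under capture conditions and that the RNA is usable before experimental mice are committed.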